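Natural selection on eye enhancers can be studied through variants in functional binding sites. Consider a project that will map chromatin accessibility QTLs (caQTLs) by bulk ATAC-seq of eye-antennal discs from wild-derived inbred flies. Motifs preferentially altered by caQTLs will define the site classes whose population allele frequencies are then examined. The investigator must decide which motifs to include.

Test for motif disruption separately in the regions that characterize each cell population, as well as across all peaks. Pooling by itself omits motifs in this disc, among them those of established eye regulators. Obtain the region sets from an independent single-cell ATAC atlas, and compare each set's caQTLs only with its own control SNPs, so that both share a sequence background. Correct jointly over motifs and sets. Carry the pooled hits into the selection analysis, and include the additional motifs as a separately reported class of candidates.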